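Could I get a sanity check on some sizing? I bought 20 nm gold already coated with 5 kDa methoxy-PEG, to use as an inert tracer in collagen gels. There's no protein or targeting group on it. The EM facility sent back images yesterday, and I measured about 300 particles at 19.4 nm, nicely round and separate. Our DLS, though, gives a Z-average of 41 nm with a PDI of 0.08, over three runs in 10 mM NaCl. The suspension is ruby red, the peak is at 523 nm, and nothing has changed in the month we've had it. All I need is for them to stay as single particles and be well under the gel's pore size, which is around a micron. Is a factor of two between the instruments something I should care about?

No, that difference is expected, and your particles look well suited to the job.

EM shows the gold core, since PEG gives almost no contrast without staining. DLS measures the core plus its hydrated coating. Your numbers imply a layer of about 11 nm per side, which is reasonable for densely grafted 5 kDa PEG, especially as DLS weights larger particles more heavily. The PDI of 0.08, the 523 nm peak and the separate particles in EM all support a suspension of single particles.

For the gel experiments:

- Use 41 nm for diffusion calculations. It is about 25 times smaller than your pores and corresponds to a diffusion coefficient of roughly 12 µm²/s in water at 25 °C.
- Check an aliquot in your gel buffer or medium for an hour at 37 °C, since it is probably much saltier than 10 mM NaCl. The color and peak should stay essentially unchanged. Leave collagen out of any DLS check, because it scatters too.
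- If you cast the particles into the gel, add them after neutralizing the cold collagen, so they avoid local extremes of pH and salt.

In your methods, report a 19.4 nm core and a 41 nm hydrodynamic diameter.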